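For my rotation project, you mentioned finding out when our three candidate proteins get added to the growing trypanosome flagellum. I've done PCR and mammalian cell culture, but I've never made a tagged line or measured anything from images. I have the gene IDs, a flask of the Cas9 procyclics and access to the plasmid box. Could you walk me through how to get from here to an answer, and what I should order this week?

You'll tag each protein with mNeonGreen and compare new and old flagella in dividing cells. New flagellum length is your clock, so you needn't synchronise anything. Tag each end in separate lines: C-terminal tagging can make a late protein look early, possibly by replacing the regulatory 3' UTR, which N-terminal tagging preserves.

This week, check your genes on TrypTag to see whether both ends tolerate tagging. Find a pPOT mNeonGreen plasmid with an unused resistance marker (slow-maturing fluorophores can mimic late addition), and confirm that our cells express T7 polymerase. For each end of each gene, order two donor primers with 30-base homology arms and one guide primer, using LeishGEdit designs matched to the plasmid. Add the common guide scaffold primer, junction-checking primers and a set for PFR2 as a control. Check our polymerase, cuvettes and selection drug, and freeze some parental cells.

Amplify donor and guide templates, electroporate both into about ten million log-phase cells, and add drug the next morning. Include a no-DNA control. Keep cells at 27°C, and expect lines in about two weeks, then verify and freeze them.

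Image Hoechst-stained cytoskeletons in phase and fluorescence at fixed exposure. In Fiji, trace both flagella in 50 to 100 dividing cells per line; the new one starts nearer the posterior. Plot the new-to-old ratio of background-subtracted mean intensity against new flagellum length. A ratio near one throughout with both tags suggests addition during assembly, a delayed rise suggests later loading, and a persistently low ratio suggests addition around or after division. If the ends disagree or only one works, treat the timing as provisional until checked by antibody in untagged cells.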